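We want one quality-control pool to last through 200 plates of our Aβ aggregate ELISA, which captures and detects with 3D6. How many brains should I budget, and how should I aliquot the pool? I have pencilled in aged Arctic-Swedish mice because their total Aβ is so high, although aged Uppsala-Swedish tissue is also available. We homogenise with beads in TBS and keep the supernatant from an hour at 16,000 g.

Settle the source before counting brains, because total Aβ may point to the wrong one. Dense Arctic-Swedish cores should mostly pellet. Diffuse Uppsala-Swedish deposits appear to disperse into material that stays up at 16,000 g, so that line may fill more wells. At 100,000 g the advantage can reverse. The evidence is limited and gives no yield to budget from, so run a pilot.

Extract both lines identically. Spin part of each supernatant at 100,000 g and assay both parts in dilution series. For each 16,000 g extract, multiply the volume per brain by the dilution factor that gives your target signal. Choose the higher yield, divide the working volume needed for 200 plates by it, and add a reserve.

Next, calculate 1 − C100/C16 from the concentrations after the two spins. If this sedimentable share is high, your pool is a suspension. Keep homogenisation constant, do not clarify it again, and mix throughout dispensing. Compare first and last aliquots, confirm that signal survives freezing, and test long-term storage separately.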